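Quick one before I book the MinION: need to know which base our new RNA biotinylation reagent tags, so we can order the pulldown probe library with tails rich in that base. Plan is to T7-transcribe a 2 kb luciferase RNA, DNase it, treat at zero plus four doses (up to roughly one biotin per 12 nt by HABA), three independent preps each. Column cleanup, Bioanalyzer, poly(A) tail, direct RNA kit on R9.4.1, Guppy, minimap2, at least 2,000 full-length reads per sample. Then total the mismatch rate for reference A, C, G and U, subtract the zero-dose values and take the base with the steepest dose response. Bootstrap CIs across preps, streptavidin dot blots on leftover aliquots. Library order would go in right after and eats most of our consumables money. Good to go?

The order rests on the assumption that a biotinylated base produces a miscall at its own position. Several lesser risks are already covered. The zero-dose samples measure the substantial background error of direct RNA sequencing, the Bioanalyzer would reveal degradation, and HABA and dot blots establish that biotin is attached. Tailing after treatment keeps the poly(A) tail unmodified, and 2,000 reads provide ample depth.

The central assumption is much weaker. An R9.4.1 pore senses roughly five nucleotides at once, so a bulky adduct disturbs the current across several positions and may also disrupt movement through the motor protein some distance away. Guppy was not trained on this adduct and will report whichever ordinary sequence best fits the distorted signal. Errors can therefore land on neighbours or appear as deletions, which a mismatch total omits. A reagent that tags G could give its steepest response at U simply because nearby U calls are more easily disturbed. Subtracting the untreated values cannot correct this, because the displaced errors are themselves caused by treatment.

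At one biotin per 12 nucleotides, roughly a third of five-base windows would contain an adduct. Heavily tagged molecules may also stall or fail to align, leaving full-length reads biased toward lightly tagged RNA. Lower doses ease that loss but do not fix the attribution. All three preparations would share the same bias, so tight bootstrap intervals could surround the wrong answer, and the planned dot blots carry no information about base identity.

The library should not be ordered on this readout. The one change is to replace the sequencing with nucleoside LC-MS of digested treated and untreated RNA, identifying the tagged base from the adduct's mass and fragmentation. Fragmentation matters because C and U differ by only one dalton. The mismatch ranking might happen to be right, but it very probably cannot establish the base securely enough to justify spending most of the consumables budget.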